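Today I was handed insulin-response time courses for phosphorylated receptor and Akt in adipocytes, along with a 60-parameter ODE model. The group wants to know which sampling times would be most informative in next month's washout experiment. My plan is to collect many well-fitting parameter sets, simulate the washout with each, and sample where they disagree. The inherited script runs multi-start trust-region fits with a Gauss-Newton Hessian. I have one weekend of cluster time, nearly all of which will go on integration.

My recommendation depends on how many starts reach a good fit. With only a handful, the predictions could agree simply because I missed the alternatives.

I am tempted to solve every subproblem exactly, as the extra algebra would be negligible. But my Hessian is an approximation, and exact steps seem to be more vulnerable to its errors. They usually produce fewer successes per gradient evaluation than steps restricted to the gradient–Newton plane, which would leave me a thinner ensemble.

So I will scale for the bounds, obtain the Newton direction by SVD least squares, orthonormalize it with the gradient, and minimize the quadratic model over those two directions inside the trust radius. I will keep the parameter ranges plausible.

This advantage has not appeared in every lab, so on Friday I will feed both solvers identical starts. I will count fits within two negative log-likelihood units of the pooled best, looking at the count itself and the count per gradient evaluation. Unless exact steps clearly win, the plane gets the weekend. Then I can simulate the washout and pick sampling times.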